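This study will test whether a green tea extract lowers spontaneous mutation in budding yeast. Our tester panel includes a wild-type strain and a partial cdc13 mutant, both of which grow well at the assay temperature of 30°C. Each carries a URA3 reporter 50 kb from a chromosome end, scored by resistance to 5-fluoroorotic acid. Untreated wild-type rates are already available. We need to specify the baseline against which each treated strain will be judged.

Each strain will have its own untreated baseline, estimated from at least twelve cultures. Borrowing the wild-type value could conceal real protection, because we anticipate about fourfold more mutation in the capping mutant. Despite good growth, some of its cells may expose easily mutated single-stranded DNA for 70 kb or more. The excess should vanish around 90 kb, so we will also compare treated and untreated median rates with URA3 moved to 120 kb. These expectations come from CAN1 with one allele and arm, and our untreated cultures will test whether they transfer.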